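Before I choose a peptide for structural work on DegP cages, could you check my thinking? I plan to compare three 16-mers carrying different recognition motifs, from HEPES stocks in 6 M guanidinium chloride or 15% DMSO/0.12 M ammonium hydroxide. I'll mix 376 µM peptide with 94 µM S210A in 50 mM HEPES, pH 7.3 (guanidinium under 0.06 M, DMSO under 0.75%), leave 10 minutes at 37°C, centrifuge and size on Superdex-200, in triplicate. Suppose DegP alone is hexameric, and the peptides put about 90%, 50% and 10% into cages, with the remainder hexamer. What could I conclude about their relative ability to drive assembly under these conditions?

You could conclude that the peptides rank in that order for driving cage assembly under these conditions, and I'd take the 90% one forward for structural work.

They have the same length, the same fourfold excess over DegP and the same incubation, and S210A won't digest them. I did wonder whether the different stock solvents could create the ranking. They would have to shift assembly substantially at their final concentrations, though. Guanidinium below 60 mM acts mostly as a little extra salt, far short of the roughly molar levels that usually unfold proteins, and DMSO below 0.75% is mild. The accompanying ammonium hydroxide comes to at most 6 mM, which would raise the pH of 50 mM HEPES by only about 0.2 units. I can't see those producing a spread from 90% to 10%.

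With DegP alone staying hexameric and the triplicates agreeing, the differences are large enough to trust. The winner also gives you the most uniform starting material, so collect its cage peak for your structural samples.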